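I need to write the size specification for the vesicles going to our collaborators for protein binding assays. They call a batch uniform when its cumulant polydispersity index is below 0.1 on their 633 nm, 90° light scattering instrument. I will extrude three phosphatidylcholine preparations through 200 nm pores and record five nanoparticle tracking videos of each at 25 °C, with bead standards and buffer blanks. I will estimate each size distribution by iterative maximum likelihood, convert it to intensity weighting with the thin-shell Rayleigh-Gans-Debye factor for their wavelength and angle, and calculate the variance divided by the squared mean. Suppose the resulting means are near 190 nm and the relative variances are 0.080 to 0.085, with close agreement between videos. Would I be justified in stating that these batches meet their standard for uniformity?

Agreement among five videos tells me that the tracking is repeatable, and the beads and blanks make a calibration error or dirty buffer unlikely. Maximum likelihood deals with the broadening caused by short tracks, while a thin shell is a reasonable optical model for mostly unilamellar vesicles. Still, I have only 0.015 to 0.020 to spare, and I am predicting another instrument's output.

Their cumulant index describes the relative variance of diffusion coefficients, which vary inversely with diameter. My calculation uses diameters. The two relative variances coincide for a lognormal distribution, but a tail of small vesicles widens the diffusion distribution much more. I could recalculate using inverse diameters, yet that would only include the vesicles I tracked. Small ones are dim and leave the focal region quickly, so all five videos could miss them alike. Bright beads would not reveal that failure.

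Would such faint particles matter to their instrument? At 633 nm and 90°, a 60 nm shell scatters roughly a thirtieth as much as a 190 nm shell, but diffuses about three times as fast. If one vesicle in six were that small and went untracked, it would belong to a group supplying only about 0.6% of the light. Because variance depends on squared distance from the mean, that group would add about 0.02 to the index, consuming my whole margin. I do not know that such a tail exists, but extrusion does not exclude it. Rare aggregates and the details of their cumulant fit could also move the result by amounts that matter this close to the limit.

The batches may well pass, but these data do not justify saying that they do. I will report a mean near 190 nm and a relative variance of 0.080 to 0.085 as estimates derived from tracking, and send an aliquot of each preparation for measurement on their instrument. The statement about uniformity will wait for a measured index below 0.1.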